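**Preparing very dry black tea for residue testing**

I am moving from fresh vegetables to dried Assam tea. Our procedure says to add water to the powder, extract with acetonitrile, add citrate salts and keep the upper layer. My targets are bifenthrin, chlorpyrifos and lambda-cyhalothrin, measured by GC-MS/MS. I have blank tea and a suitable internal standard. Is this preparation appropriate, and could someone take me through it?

**Best answer:** Soak the powder, just as your procedure says. Water opens up dried leaf and helps acetonitrile reach the residues inside it.

That step can backfire with bases such as atropine and scopolamine. They are protonated in citrate buffer and probably stay behind in the water, so for them you would first try shaking with acetonitrile alone. Your three insecticides are neutral and hydrophobic at this pH. They strongly favor the organic layer, and the ordinary QuEChERS sequence applies.

1. Put 2 g of homogenized tea in a 50 mL tube. Set up a blank and a fortified blank as well.
2. Add 10 mL of water, mix until no dry pockets remain, and leave it for about 30 minutes.
3. Add 10 mL of acetonitrile and your internal standard, then shake mechanically for 15 minutes.
4. Tip in 4 g of magnesium sulfate, 1 g of sodium chloride, 1 g of trisodium citrate dihydrate and 0.5 g of disodium hydrogen citrate sesquihydrate. Shake hard straight away for one minute to prevent clumps.
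5. Spin for five minutes at 3,000 × g or more.
6. Move 6 mL of the upper phase to a tube holding 900 mg of magnesium sulfate and 150 mg of primary secondary amine. Shake for 30 seconds and spin again. This removes leftover water and some acids and polyphenols.
7. Transfer the cleaned extract and add 10 µL of 5% formic acid in acetonitrile per mL to protect base-sensitive residues.
8. Run it against standards made in blank tea extract, because tea components alter the GC response. Each milliliter represents 0.2 g of tea, so multiply ng/mL by five to obtain µg/kg.

If the blank is clean and the fortified sample meets your usual recovery criteria, go ahead and report the batch.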